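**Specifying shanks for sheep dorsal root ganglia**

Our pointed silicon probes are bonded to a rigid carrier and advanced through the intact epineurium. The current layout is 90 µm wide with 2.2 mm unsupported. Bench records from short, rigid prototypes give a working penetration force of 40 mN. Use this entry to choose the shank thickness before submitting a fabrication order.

1. Confirm that the force F came from shanks that never buckled, because weak shanks record only easy entries.

2. Set the effective length factor to K = 2. Ganglia are rounded and mobile, so a sharp tip may slide or carry the tissue sideways. The textbook K = 0.7 assumes a stationary tip and predicts eight times the capacity, so designs that pass it severalfold can still buckle.

3. Compute t = [12F(KL)²/(π²Ew)]^(1/3), using unsupported length L, width w and E = 169 GPa. This matches buckling load to penetration force. Our layout needs 40 µm, twice the pinned estimate.

4. Update F and repeat, because thicker shanks take more force to insert.

5. Add a separate margin for scatter and manufacturing tolerance. K = 2 covers only tip movement, and performance exactly at that limit is untested.

6. If the section would cause too much injury, shorten the shank or add a rib. Keep K = 2, since the tissue remains mobile.

7. Check repeated insertions into fresh ganglia at realistic angles with force and video, because secured, flat phantoms can conceal slipping.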